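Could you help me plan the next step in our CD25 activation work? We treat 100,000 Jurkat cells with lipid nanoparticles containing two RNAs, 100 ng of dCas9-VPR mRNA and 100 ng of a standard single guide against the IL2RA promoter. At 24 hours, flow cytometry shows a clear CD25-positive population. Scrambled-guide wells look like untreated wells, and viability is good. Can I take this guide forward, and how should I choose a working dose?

Yes, take it forward. Equal-mass mixing is a concern in the three-RNA SAM system, where the separate MS2-p65-HSF1 activator can be in such excess that it switches on a promoter without a targeting guide. Your particles contain only a guide and dCas9-VPR mRNA, whose activation domains are fused to dCas9. There is no separate activator to dilute, and your result against the scrambled guide can be read as guide-dependent activation. An ordinary dose response is all you need.

1. Keep your 1 : 1 mass ratio and prepare matched batches with the targeting and scrambled guides. Measure the encapsulated RNA so that you dose both on the same basis.
2. Seed 100,000 cells per well in a constant volume. Add 25, 50, 100, 200 or 400 ng of total RNA from each batch in triplicate, and leave some wells untreated.
3. Harvest at 24 hours and stain with your CD25 antibody and a viability dye. Gate on live single cells, set the positive threshold using untreated cells, and apply it to every sample.
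4. Record the percentage positive, the median fluorescence and the viability. At each dose, subtract the scrambled percentage from the targeting percentage.
5. Choose the lowest total dose that gives nearly the full response with viability close to that of untreated cells. If the response is still climbing at 400 ng and the cells are healthy, extend the series.
6. Follow that dose over several days, for example on days one, two, three and six. RNA delivery gives transient expression, so schedule your downstream assay for when CD25 is high.
7. Repeat the chosen condition on separate days, including a fresh particle batch, to confirm that it is reproducible.

You can then use that dose routinely, keeping the same two controls in each experiment.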